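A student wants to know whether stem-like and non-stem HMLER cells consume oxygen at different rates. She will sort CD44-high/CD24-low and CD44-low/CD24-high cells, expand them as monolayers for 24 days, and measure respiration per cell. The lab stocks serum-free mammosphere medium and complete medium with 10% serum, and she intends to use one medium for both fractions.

Question 1. Which medium should be her first choice, and why?

She should choose complete medium, in which both attached fractions retain their phenotypes for around a month. Mammosphere medium sounds protective, but within two weeks the stem-like monolayer contains epithelial CD24-high cells and the non-stem fraction dies. She would have only one mixed culture to measure.

Question 2. Doesn't mammosphere medium enrich for stem-like cells?

It does when unsorted cells grow in suspension, where non-stem cells fare badly and only stem-like cells multiply. This doesn't show that it keeps a sorted monolayer pure.

Question 3. What must she confirm before committing?

Findings vary among laboratories, so she must test her own stock. She should sort to high purity (above 99.5% works), grow each fraction attached in both media for 14 days, and compare viability, appearance and markers with freshly sorted cells. Stem-like cells should remain mesenchymal and CD24-low, and non-stem cells epithelial and CD24-high. If complete medium keeps both healthy and distinct, she should adopt it and restain on respiration day.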